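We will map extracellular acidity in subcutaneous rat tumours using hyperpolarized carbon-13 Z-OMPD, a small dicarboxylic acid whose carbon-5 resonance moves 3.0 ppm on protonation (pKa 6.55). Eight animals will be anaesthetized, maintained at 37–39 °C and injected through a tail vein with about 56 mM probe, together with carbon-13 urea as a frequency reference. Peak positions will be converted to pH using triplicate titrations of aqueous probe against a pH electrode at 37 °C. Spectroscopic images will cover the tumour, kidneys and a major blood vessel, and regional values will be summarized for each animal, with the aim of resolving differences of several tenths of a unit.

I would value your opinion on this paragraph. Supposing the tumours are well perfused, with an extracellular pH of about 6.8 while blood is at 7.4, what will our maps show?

An injected probe molecule first meets buffered blood, reaches the tumour within seconds, and crosses leaky capillaries while its polarization decays. Its charge largely keeps it outside cells, and its protonation adjusts almost instantly. It is about 12% protonated at pH 7.4 and 36% at 6.8, giving a carbon-5 separation of about 0.7 ppm.

Some molecules will still be in vessels when measured. However, good perfusion and an interstitial space several times larger than the plasma space should favour interstitial signal after roughly 15–30 seconds. Even a quarter of the signal coming from blood would raise a merged reading only to about 6.9. Imaging during the first pass would give a larger bias, so the paragraph should state the delay.

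The molecule also meets salt and protein that may be absent from the calibration. Temperature is already closely matched, dilution limits concentration effects, and a small, hydrophilic anion is unlikely to bind protein extensively. Ionic strength could shift the pKa by roughly 0.1–0.2 units, but would do so similarly in plasma and interstitium, largely preserving their difference. Erasing the contrast would require a differential error approaching 0.6 units, which is implausible. Titrating at physiological ionic strength would improve absolute accuracy.

The maps should show acidic tumours at about 6.8–6.9, clearly distinct from the major vessel near 7.4, possibly with a blood-like shoulder in vascular tumour voxels. Kidneys will probably show several components, including acidic filtrate. The plan should resolve the intended differences.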